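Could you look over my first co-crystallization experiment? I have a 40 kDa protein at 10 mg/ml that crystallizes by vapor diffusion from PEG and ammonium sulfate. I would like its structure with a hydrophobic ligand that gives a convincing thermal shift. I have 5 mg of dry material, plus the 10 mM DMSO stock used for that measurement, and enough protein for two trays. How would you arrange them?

Most people would add the DMSO stock to every drop, which stakes both trays on the ligand staying dissolved after the DMSO is diluted. At nearly millimolar concentration in PEG and sulfate, it may instead form enough precipitate to keep crystals from growing. A different stock solvent can rescue this, so give one tray to DMSO and the other to a surfactant vehicle.

1. Prepare the vehicle, which is 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Measure 250, 245 and 400 µl of the three liquids respectively, then add 5 µl of 1 M Tris and 100 µl water.
2. Weigh out some dry ligand and bring it to 10 mM. The vehicle volume in microliters is the mass in milligrams times 100,000, divided by the molecular weight.
3. Pipette 1 µl each of protein and well solution together, follow with 0.2 µl of the appropriate stock, and equilibrate over your known condition. The ligand starts near 0.9 mM, roughly eight times your protein concentration. Micelles probably keep it from precipitating, though they may also leave less of it free.
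4. Reserve wells on both trays for leaving out the protein and for leaving out the ligand. Cloudiness in the first kind points to ligand solubility, and in the second to poor tolerance of the solvent or well solution.
5. Decide from the drops, however clear the stocks look. If DMSO gives thick precipitate, pursue the other vehicle before reducing ligand, as you need the site occupied. If DMSO gives the complex, carry on with it.
6. Verify binding with an omit map, since your protein can crystallize empty.

Experience with this formulation is very limited, and its proportions may need adjusting. Your two trays will show whether it helps here.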